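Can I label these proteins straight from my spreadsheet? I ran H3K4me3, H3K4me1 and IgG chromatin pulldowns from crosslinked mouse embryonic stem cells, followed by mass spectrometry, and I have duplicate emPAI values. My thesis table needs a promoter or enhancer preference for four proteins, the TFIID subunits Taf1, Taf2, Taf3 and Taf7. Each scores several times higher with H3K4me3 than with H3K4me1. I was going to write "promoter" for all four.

Yes, that is the right reading. Average the duplicates, confirm that each protein is at least fivefold above IgG, and call it from the higher score. Include the H3K4me3/H3K4me1 ratio so that readers can see the margin.

This comparison goes wrong when a protein spreads around repressed promoters, as Polycomb proteins do. A pulldown reflects the marks throughout the chromatin a protein occupies, and those broad regions carry similarly little H3K4me3 and H3K4me1. The scores then nearly tie, and PRC2 can be called an enhancer binder despite sitting at promoters. That is why PRC1 and PRC2 subunits get flagged by identity.

Your four proteins are TFIID subunits. TFIID is focused at the start sites of active genes, beside nucleosomes rich in H3K4me3, so the fragments it occupies carry just the mark you would expect. Your wide margins fit that picture, and no flag is needed. Write "promoter" for all four, understanding that the column describes a preference and does not claim exclusive binding.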